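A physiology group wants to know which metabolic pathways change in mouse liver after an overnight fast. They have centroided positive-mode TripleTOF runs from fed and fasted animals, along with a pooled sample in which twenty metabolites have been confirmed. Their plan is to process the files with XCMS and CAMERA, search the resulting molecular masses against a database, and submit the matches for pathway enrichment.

The pathways depend on the masses, so begin with how a mass is obtained.

A molecule of mass M can appear at M + 1.0073 as [M+H]+ and at M + 22.9892 as [M+Na]+. One observed ion leaves two unknowns, the mass and the adduct. Two co-eluting ions separated by 21.9819 suggest both adduct identities, and hence M. CAMERA therefore needs at least two related ions in a group.

Now let the main ion have intensity I in its third-highest scan, and let its best companion be a fraction f as intense. By default, centWave keeps traces with three scans reaching 100. The compound passes when I ≥ 100, but its mass is obtainable only when fI ≥ 100. If f is 0.1, everything with I from 100 to just under 1,000 passes alone. TripleTOF centroid values can be low enough for most companions to vanish this way. The feature table looks healthy, yet enrichment sees mainly compounds with strong companions. Reducing `snthresh` cannot restore traces already discarded.

The procedure follows from this.

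1. Record the confirmed metabolites' co-eluting companions from raw spectra, covering faint and early peaks.
2. Remove the intensity gate with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, using your own peak widths. Allow for perhaps two to three times as many features.
3. Raise the prefilter and `snthresh` only as far as those companions permit.
4. Since pairs must also share a group, compare `groupFWHM` alone with added `groupCorr`, relaxing the cutoff if pairs split.
5. Count correct masses, attributing failures to detection, grouping or missing adduct rules.
6. Before enrichment, overlay chromatograms, inspect outlying mass errors, and retain lone ions as tentative [M+H]+.

Practical evidence is limited and does not establish false discovery rates or quantitative precision. Process the pool both ways to see how much the gate matters here.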